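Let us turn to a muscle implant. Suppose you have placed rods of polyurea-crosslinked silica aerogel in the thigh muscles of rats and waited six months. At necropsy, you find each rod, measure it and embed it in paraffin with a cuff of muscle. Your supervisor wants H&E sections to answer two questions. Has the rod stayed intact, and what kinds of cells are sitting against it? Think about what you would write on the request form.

The line that decides whether you get your answers is the one about slides. Write down egg albumin-coated glass.

Why bother, when the lab stocks silane, poly-L-lysine and Superfrost? Well, the rod makes it through the processor, and it makes it past the knife. But on those slides, its slice readily floats off near the start of staining. You see handsome muscle around a hole, and you are tempted to say "resorbed" or "cyst." Yet you measured that rod at necropsy! Worse, the cells you wanted to identify may have floated off with it.

With albumin, the slice can stay through H&E and coverslipping. Perhaps the film glues down a stiff, porous surface that barely touches thinner coatings, although that idea is untested. The recommendation itself rests on little evidence, so cut extras and try one, alongside aerogel that has never been in an animal. Look while the wax is still on, and look again at the end.

And if you inherit slides with holes? Recut onto albumin. A hole alone never demonstrates degradation.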